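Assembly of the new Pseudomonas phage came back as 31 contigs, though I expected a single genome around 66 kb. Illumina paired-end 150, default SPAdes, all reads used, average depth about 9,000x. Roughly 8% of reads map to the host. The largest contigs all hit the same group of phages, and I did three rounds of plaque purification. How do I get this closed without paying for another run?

You most likely have too much coverage. At 9,000x, sequencing errors recur often enough to look like real variants, and SPAdes breaks contigs at the resulting branches. Your existing reads should be enough to close it.

Trim with fastp, then randomly subsample to about 100x, which is roughly 24,000 pairs allowing for host reads. Use seqtk sample with the same seed on both files to keep pairs together. Assemble with SPAdes using --isolate, and try 50x and 200x too. At these depths the host should drop out or leave only tiny, low-coverage contigs. Map the full read set back to the best assembly, checking that nearly all non-host reads align and that there are no internal gaps or piles of clipped reads.

If it stays fragmented, open the graph in Bandage. Long parallel paths at different depths, with phage contigs totalling well over 66 kb, suggest two related phages. That is less likely after three purifications, but contamination can enter during amplification, and assembling at about 30x often recovers the dominant one. A separate contig matching the host could be an induced prophage, which you can set aside. A short segment at double depth joining several contigs points to a repeat, which Unicycler may resolve.

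For any remaining gaps, order the contigs against the closest complete relative, design outward-facing primers about 150 bases from each end, and Sanger sequence the PCR products. Avoid filling gaps from the reference, since they may be exactly where your phage differs.

Once you have one contig, look for an identical overlap at its ends, usually 77 bases with these settings, and remove one copy. A circular assembly is normal for a linear phage genome. Run PhageTerm with all the reads to find the true ends, unless the library was made by tagmentation, which loses them. In that case, orient it to match its closest relative before annotating.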